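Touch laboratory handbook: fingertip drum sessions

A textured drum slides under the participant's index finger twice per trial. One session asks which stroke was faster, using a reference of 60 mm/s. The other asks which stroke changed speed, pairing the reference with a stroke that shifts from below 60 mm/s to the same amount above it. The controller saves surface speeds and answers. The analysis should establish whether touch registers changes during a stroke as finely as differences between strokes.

1. Code each shifting stroke by its final speed minus 60, and call this d. Participants can succeed by feeling which stroke finishes faster, so a shift from 48 to 72 counts as 12 mm/s.

2. Fit accuracy against d, and fit the other session against Δ, the test speed minus 60. Take thresholds at the same percentage correct so that difficulty is matched.

3. Present d/60 and Δ/60 together, labelling any whole-shift analysis as secondary. Whole shifts make equally sensitive fingers appear roughly 1.4 to 2 times worse, and more if divided by starting speed.

4. Calculate each person's d/Δ and a confidence interval. Given equal, independent Gaussian noise, expect 1 from comparing endings or 0.71 from comparing shifts. Values reliably above 1 suggest an additional cost.

5. Mix equal-speed pairs of unequal length into the faster-stroke session, and test choices binomially against 50%. Preferring longer strokes points to distance cues, while avoiding them points to duration.

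6. Leave the strategy open, since matching thresholds cannot identify it. Vary base speeds widely between strokes to isolate feeling the shift.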